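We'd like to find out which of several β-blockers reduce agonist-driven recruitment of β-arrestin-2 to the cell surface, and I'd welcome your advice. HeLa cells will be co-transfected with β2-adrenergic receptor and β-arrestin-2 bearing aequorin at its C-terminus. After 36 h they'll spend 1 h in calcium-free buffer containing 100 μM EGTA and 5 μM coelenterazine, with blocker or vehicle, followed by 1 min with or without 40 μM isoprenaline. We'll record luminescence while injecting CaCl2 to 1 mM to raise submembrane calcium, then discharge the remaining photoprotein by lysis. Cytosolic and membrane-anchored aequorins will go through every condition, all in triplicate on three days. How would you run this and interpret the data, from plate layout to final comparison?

Calcium entering the cell is most concentrated just beneath the membrane, and aequorin responds steeply to it, so recruited arrestin will glow much more brightly. Could the tag distort that recruitment? Aequorin is about 22 kDa, smaller than GFP, and sits at the end where arrestin routinely tolerates such fusions. The blockers act on an untagged receptor, and every well shares the same reporter, so modest slowing would narrow the signal window without changing which drugs block.

On each white plate, randomise triplicates of vehicle and each blocker, with and without isoprenaline, for all three reporters, splitting blockers across plates as needed. Use a concentration series, since 40 μM isoprenaline is strong competition, and stagger additions so that every well gets exactly one minute.

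Subtract background and divide calcium-evoked light by total light, including lysis. The two control aequorins will reveal any drug effect on calcium itself. Calculate the isoprenaline-induced increase for each blocker and compare it with vehicle's, using days as replicates (n = 3). Blockers that shrink this increase without a matching change in the controls reduce arrestin recruitment.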